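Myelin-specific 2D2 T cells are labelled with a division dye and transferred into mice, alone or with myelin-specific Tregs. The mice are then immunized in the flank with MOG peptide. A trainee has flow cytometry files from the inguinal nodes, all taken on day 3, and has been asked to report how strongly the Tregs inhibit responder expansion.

**1. How do the cells in these files come to be there?**

Responders enter the node, divide and eventually depart, so each file records only those still present. Antigen-specific Tregs seem to delay departure. Their nodes can therefore look fuller and more divided early on, despite suppression. This explanation rests on cell distributions in a single infection model, and immunization may behave differently.

**2. Will an expansion index recover the answer?**

No. The index, ΣNᵢ/Σ(Nᵢ/2ⁱ) for Nᵢ cells in generation i, uses only recovered cells. Emigrants are missing from both sums.

**3. What would justify a report of inhibition?**

The trainee should time the response in a responder-only pilot, then sample consecutive days, provisionally 3 through 5, using at least three to five mice per arm each day. Absolute responder numbers and dye profiles are needed from draining nodes, spleen, a distant node and, where feasible, antigen-bearing tissue. Inhibition is supported when numbers are lower across sites, dye is less diluted and apoptosis is unchanged. An excess confined to the draining nodes points to retention.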